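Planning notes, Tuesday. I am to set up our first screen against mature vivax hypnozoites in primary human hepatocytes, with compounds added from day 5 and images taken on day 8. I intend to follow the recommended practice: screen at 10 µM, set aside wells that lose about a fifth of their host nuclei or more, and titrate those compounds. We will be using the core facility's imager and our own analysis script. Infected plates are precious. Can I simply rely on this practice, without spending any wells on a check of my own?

Hypnozoite counts in this kind of assay often fall with dose and then rise again where the hepatocytes are being harmed. That is why a toxic well could hide an active compound. It happens with unrelated compounds, but the evidence comes from one imaging platform, so I should check how ours behaves.

I will titrate a known active, maduramicin, into its toxic range. Twelve threefold steps down from 50 µM, in duplicate, take 24 wells. I will add vehicle controls and uninfected wells at the top doses, then plot parasites and host nuclei against concentration.

If the rebound begins where nuclei drop, our toxic wells cannot be read as negatives. If the script finds parasites in uninfected wells, that points to an imaging artefact. If counts rebound with nuclei intact, I need to look at solubility, dispensing and host damage that the count misses. If there is no rebound, I have cleared maduramicin only, and I will still retest other toxic compounds.

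I don't need to settle the cause. The extra objects might be uncleared damaged parasites, live parasites or debris, and my next move would be the same.

For the screen, I will calculate nuclei loss in every well as 100 × (1 − well nuclei ÷ mean vehicle nuclei). At about 20% or more, the compound goes into the same twelve-dose series, whatever its parasite count. I should expect few recovered hits, and remember that one well can miss toxicity.

For each series, I will find the concentration causing 20% nuclei loss. Points showing both toxicity and rebound stay on the plot but come out of the sigmoid fit. I will accept reproducible inhibition, even partial, at doses without nuclei loss, since even a 15–20% loss can produce false hits. Hits with intact nuclei get confirmed as usual.

The maduramicin series goes on the first plate.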